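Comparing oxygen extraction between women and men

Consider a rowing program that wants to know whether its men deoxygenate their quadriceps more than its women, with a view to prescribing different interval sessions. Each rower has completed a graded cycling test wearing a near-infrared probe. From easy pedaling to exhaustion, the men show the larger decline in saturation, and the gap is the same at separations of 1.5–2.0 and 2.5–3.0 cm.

Measure every rower's fat thickness at the probe site, then fit decline = a + b × thickness + c × sex for each pair, with confidence intervals. Although multi-distance probes largely cancel skin pigment, a few millimetres of fat can mute both pairs alike and mimic a sex difference. A negative b supports this explanation, and higher total hemoglobin at the longer pair suggests layering. Judge the groups by c. If their thicknesses barely overlap, these data cannot separate fat from physiology and do not justify different training.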